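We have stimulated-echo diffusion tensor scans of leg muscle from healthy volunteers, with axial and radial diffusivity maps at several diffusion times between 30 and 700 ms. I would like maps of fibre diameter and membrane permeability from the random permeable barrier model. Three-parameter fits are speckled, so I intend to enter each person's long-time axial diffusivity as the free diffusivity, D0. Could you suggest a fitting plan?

Axial diffusivity probably overestimates D0, exaggerating restriction, which lowers diameter and raises permeability. Calibrate D0 first. Fit each person's region-averaged radial diffusivity with all three parameters free, then divide fitted D0 by mean axial diffusivity above 50 ms. Expect about 0.9. For mapping, fix D0 to your cohort's ratio times each person's axial mean, and bound the membrane time τ around the regional estimates, typically 350–750 ms. Even random parameters give realistic outputs, so compare your histograms with random draws. Base comparisons on diameter, because permeability will mostly reflect D0 and your bounds.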